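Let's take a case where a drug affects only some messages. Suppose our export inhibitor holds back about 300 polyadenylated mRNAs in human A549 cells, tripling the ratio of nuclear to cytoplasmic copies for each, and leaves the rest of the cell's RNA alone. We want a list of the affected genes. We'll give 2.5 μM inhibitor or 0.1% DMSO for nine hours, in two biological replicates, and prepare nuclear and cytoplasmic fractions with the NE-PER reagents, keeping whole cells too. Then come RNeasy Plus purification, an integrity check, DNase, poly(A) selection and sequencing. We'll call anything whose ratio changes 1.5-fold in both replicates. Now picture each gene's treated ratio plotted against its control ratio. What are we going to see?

Detergent fractionation can spill some nuclear RNA into the cytoplasm, so we should ask whether that could hide a threefold change. Take a message split equally between compartments, which the drug shifts to 75:25. If a fifth of the nuclear RNA leaks in both conditions, we measure ratios of 0.67 and 1.5, still a 2.25-fold rise. Only heavy leakage, or a message already overwhelmingly nuclear, would bring us below our cutoff. So on logarithmic axes we will see thousands of genes along the diagonal and about 300 in a band roughly two- to threefold above it. Requiring 1.5-fold in both replicates should recover most of them, with errors mainly among weakly expressed genes.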